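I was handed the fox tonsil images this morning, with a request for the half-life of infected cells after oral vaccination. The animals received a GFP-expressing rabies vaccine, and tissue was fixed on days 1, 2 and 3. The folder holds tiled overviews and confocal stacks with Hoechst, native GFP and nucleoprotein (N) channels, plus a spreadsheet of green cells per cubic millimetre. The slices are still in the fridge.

The usual move would be to fit a decay curve to the green counts, but that would mix loss of fluorescence with loss of cells. In fox tonsils, GFP and N coincide on day 1. From day 2, N builds up and some strongly stained cells show no GFP, so my half-life could come out too short.

I need a recount first. I'll find foci in the N overviews and image any that were skipped. I'll call a nucleated cell infected if its cytoplasmic N exceeds a threshold from unvaccinated and secondary-only controls, and only then note its GFP. Each animal's density will be double-positive plus N-only cells, divided by all the volume surveyed, empty regions included.

Could I just rescale the spreadsheet? There is no established factor, since the evidence is qualitative. I'll measure the share of N-positive cells lacking GFP on each day myself.

If N-based density falls roughly exponentially, I'll fit ln(density) = a − kt and report ln(2)/k. That describes antigen-positive cells, because N can outlast productive infection. If density holds steady, I have no half-life to report.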